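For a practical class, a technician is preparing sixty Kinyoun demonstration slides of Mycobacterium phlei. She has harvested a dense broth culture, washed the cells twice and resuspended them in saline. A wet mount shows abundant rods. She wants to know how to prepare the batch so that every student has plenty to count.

Washing the cells has removed any albumin that the broth supplied. To see why this matters, write the expected count as N × R × S, where N is the number deposited in the fields examined, R is the fraction retained and S is the fraction visibly stained.

Heat alone leaves R low, and merely restoring albumin does not cure that. The protein becomes a good adhesive when UV-C follows heating. Try adding bovine serum albumin to 0.5%, drying 40 µL over a 1 cm circle, heating for 2 hours at 65°C and then irradiating the exposed face.

Since dose is irradiance multiplied by time, seconds = 1,000 × dose in J/cm² ÷ irradiance in mW/cm². A starting dose of 2.1 J/cm² takes 600 seconds in a 3.5 mW/cm² crosslinker. A closed cabinet's germicidal lamp needs 4 hours or more.

Longer exposure raises R but may lower S, and the recipe is not established for washed cells. Before making sixty slides, test several times in triplicate against shielded partners. Count 100 fields on coded slides and keep the briefest exposure that leaves abundant red rods.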